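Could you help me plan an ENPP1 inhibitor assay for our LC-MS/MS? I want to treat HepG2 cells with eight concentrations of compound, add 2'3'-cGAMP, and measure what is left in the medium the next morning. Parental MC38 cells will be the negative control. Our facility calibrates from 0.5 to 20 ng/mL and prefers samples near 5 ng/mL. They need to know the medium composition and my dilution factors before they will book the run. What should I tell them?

Tell them to expect close to the full dose in your controls. In medium with Gibco 12676029 charcoal-stripped FBS, 100 ng/mL cGAMP survives overnight on MC38, which lacks ENPP1, and on fully inhibited HepG2. Budgeting for destruction by serum would put these samples above your top calibrator, and adding a protective inhibitor everywhere would erase your dose response.

1. Qualify your serum lot. Put 100 ng/mL cGAMP into replicate wells of DMEM with and without 10% serum, leaving out cells and inhibitor. Sample immediately and after 20 hours at 37 °C.
2. Accept the lot if neither condition drops by more than the spread of its replicates. Replace it if only the serum condition drops. If plain DMEM also shows loss, examine your handling and the measurement.
3. Move the cells into DMEM with 10% of the accepted serum, and add compound or vehicle.
4. After 30 minutes, add cGAMP to 100 ng/mL and take a starting sample. Collect again after 20 hours at 37 °C.
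5. First try an overall 1:20 dilution, including extraction, for starting, cell-free, MC38 and fully inhibited samples. This brings 100 ng/mL to 5 ng/mL.
6. Submit less diluted vehicle and low-dose HepG2 samples too. Their active ENPP1 degrades cGAMP even in this serum.

Is this certain to work? No. The medium is workable for potency measurements, but persistence isn't established for every lot, or for more serum, less cGAMP or longer incubations. Nor has it been shown to beat ordinary FBS. Changing the detector doesn't alter what happens in the well, though the facility should match its calibrators to your sample matrix.

Book a short run for the cell-free samples first. If they hold steady, go ahead in 10% serum with your test compound as the only inhibitor.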